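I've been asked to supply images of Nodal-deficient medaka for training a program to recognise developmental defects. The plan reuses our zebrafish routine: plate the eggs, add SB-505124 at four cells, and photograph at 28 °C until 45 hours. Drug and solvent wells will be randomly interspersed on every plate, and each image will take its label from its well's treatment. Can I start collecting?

Most people would worry about the program learning lighting or plate position, but the randomized layout keeps those from tracking the labels.

The labels do assume that a treatment timed for one animal produces the same condition in another. That is a biological claim, and it can fail even when the drug's target is conserved. An exposure that neatly alters development in one species may come at an age when the other cannot survive it.

My four-cell start is such a case. Medaka that receive SB-505124 before the blastula stage are reported to disintegrate. I don't know how quickly or in what proportion, and the cause is unknown. Every collapsing embryo would nevertheless be labelled Nodal-deficient. The program could learn to tell wreckage from living fish, score splendidly on images held back from the same plates, and then miss a real Nodal phenotype.

The plan needs changing before I collect anything. I'll raise the eggs in plain medium until they look like blastulae, stages 10–11, at around 6–8 hours. Younger ones stay out, and I won't wait for gastrulation. Then I'll add the inhibitor to just 7.5 µM, with chorions on, and leave it there. This should give whole embryos with missing somites, severe central nervous system defects and, in many, cyclopia. Those features are hard to see before late segmentation, so I'll inspect each embryo's last images before accepting its label and put any that disintegrate in a category of their own.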